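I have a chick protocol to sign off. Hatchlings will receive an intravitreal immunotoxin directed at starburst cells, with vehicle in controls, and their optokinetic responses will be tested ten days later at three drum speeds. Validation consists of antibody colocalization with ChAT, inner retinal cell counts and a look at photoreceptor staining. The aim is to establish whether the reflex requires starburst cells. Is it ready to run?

Colocalization will tell me where the antibody sticks in dead tissue. The experiment needs something different, namely a list of the cells that die when the toxin circulates among living ones. Those lists can disagree, because entry and sensitivity matter as well as binding, and checks chosen from the first list will tend to miss surprises on the second.

In this protocol, nobody counts the cells at the outer edge of the inner nuclear layer. They help shape visual signals, so if they vanished, a weakened reflex might reflect generally degraded vision. We would still call it a starburst requirement.

I can't assume this happens in chicks. I do know that in young ferrets an immunotoxin whose antibody stains only starburst cells can hit horizontal cells just as hard, by an unknown route, while photoreceptors look fine and most ganglion cells persist. Our checks would pass such a retina.

I'll return the protocol with an amendment. We need full-depth vertical sections from the testing age, matched for eccentricity. We'll first map calretinin and calbindin labeling in control chicks, since ferret patterns may not transfer, then count horizontal, starburst and ganglion cells separately and measure thickness with DAPI. Any unexpected loss gets a second marker. If it holds up and is substantial, the starburst claim must wait for a more selective manipulation.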